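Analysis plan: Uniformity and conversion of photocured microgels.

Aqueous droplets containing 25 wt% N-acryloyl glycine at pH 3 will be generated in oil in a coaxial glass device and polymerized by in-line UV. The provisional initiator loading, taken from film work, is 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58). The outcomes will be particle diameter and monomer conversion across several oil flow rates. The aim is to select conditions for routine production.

Fix the powder at 0.001 wt% for the whole flow comparison. The provisional loading yields a size coefficient of variation (CV) above 50%, so a screen run with it would be spent on an unsuitable formulation. Interference with droplet formation by the powder's surfactant is a likely but unconfirmed reason.

Hold the aqueous flow at 60 µL/h and test oil at 2400, 3000 and 3600 µL/h. For each condition, calculate the CV as 100 times the standard deviation of diameter divided by the mean. Values near 5% are expected in this range, rising to around 15% if the oil is pushed to 4800 µL/h.

Calculate exposure as illuminated tubing volume divided by total flow, and aim for about 20 minutes, which gives conversion above 90%. Assess the cure on the collected particles, because film gel time is an unreliable guide to the exposure droplets need.

Repeat any undercured condition with longer exposure before considering more initiator. Adopt the setting with the lowest CV among those exceeding 90% conversion.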